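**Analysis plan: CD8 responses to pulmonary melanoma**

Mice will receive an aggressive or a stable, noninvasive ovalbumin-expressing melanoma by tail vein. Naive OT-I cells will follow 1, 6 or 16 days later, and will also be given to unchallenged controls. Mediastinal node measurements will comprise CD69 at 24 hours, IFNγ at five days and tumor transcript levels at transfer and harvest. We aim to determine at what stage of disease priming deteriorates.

The primary analysis will use day 6 recipients whose nodes remain tumor-free. Day 1 will serve only as a positive control, because its response probably reflects the inoculation. Contrasting it with day 16 alone would confound invasion with elapsed time.

We expect small established nodules to induce CD69 normally but little IFNγ, indicating adequate antigen and incomplete differentiation. That pattern in clean nodes, including with the stable line, would show that neither invasion nor progressive growth is necessary. Because published findings conflict, we will test this expectation separately for each line.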